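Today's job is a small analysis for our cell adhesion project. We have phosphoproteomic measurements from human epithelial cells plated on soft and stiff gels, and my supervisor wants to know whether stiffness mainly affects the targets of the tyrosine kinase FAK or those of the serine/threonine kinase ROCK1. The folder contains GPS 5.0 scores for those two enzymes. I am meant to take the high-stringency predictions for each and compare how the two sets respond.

Could strict filtering blur these two together? It can when models share their top-scoring sites, which would concern me if I were comparing GPS 5.0 tyrosine kinases with one another. But the FAK model scores tyrosines, while the ROCK1 model scores serines and threonines. No site can belong to both sets at any cutoff, so there is no common core to concentrate. I will use high stringency as requested, with false-positive rates of 4% for FAK and 2% for ROCK1, check that enough measured sites survive, and compare their responses.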